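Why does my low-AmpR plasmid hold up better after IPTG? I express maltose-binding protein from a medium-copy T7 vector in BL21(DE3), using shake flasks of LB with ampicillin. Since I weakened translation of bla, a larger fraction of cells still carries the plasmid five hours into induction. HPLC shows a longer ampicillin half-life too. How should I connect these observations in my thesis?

In induced batch cultures, ampicillin can be gone within a few hours even with a weakened marker, leaving most of production unselected. A longer half-life may therefore have almost nothing to do with your improved retention. Your cells also make less β-lactamase, and that saving can matter even alongside heavy T7 expression.

Before connecting the observations, leave the ampicillin out. Run both vectors in plain and supplemented LB, with and without IPTG. Plate at induction, every couple of hours and the following day. Divide colonies on ampicillin by colonies on plain agar, checking that the dose kills empty cells and lets your weak construct plate fully.

Now compare the new vector's lead in the two media. An undiminished lead in plain LB means that longer selection is not responsible. A reduced lead gives selection some credit. Cross-check with the HPLC samples to see when the drug really stopped being inhibitory.

If the lead holds, write that it is independent of selection and probably reflects lower burden, while acknowledging that you have not demonstrated burden directly.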